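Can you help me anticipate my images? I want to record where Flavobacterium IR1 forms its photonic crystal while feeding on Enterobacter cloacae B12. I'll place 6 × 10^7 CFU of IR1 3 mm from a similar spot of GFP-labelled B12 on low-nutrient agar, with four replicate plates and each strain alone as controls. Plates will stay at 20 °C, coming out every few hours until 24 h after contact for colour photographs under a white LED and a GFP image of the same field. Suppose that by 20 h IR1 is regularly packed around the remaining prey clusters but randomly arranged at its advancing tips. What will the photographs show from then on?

The telling detail is where the packing is regular, because IR1's structural colour comes from light interfering across evenly spaced cells. Could the imaging light itself disturb that order or the attack? Brief exposures hours apart deliver little heat or light dose, and IR1 needs no light to glide or assemble, so this should not alter the pattern.

From 20 h, expect bright, typically green iridescence around the remaining GFP-positive clusters, while the advancing tips look dull or faintly yellow. As prey is consumed, the GFP patches should shrink and fade, with colour developing behind the front wherever cells become ordered. Keep the lamp and camera angles fixed, since hue and brightness depend on both.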